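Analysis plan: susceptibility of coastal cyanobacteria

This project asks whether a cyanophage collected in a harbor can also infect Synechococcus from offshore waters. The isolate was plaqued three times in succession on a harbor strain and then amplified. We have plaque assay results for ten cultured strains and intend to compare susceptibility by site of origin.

Stock verification will precede the comparison. Serial plaquing does not guarantee a single virus, and a harbor specialist accompanied by an offshore specialist would resemble one generalist.

The assayed preparation will be sequenced and assembled without a reference, and all well-covered contigs will be reviewed. Many intact virions will be sized by electron microscopy. If there are two genomes and clearly distinct tail lengths, the longer tape measure gene will be tentatively assigned to the longer tail, provided the ratios roughly agree. Without verification, susceptibility will be reported for the preparation only.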